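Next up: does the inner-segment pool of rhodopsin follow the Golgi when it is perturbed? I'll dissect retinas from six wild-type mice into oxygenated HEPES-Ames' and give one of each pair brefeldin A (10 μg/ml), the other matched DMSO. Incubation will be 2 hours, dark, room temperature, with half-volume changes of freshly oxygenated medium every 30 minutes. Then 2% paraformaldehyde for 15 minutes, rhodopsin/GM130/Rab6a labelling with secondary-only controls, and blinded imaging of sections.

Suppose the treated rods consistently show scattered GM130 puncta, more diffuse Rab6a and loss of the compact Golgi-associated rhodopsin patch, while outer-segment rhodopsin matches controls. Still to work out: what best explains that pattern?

The best explanation is that the compact inner-segment rhodopsin pool resides in the Golgi and disperses when brefeldin A dismantles that organelle.

Brefeldin A blocks Arf1 activation, so coats leave Golgi membranes and much of the stack merges with the ER. GM130 stays in scattered remnants, Rab6a loses its compact distribution, and rhodopsin in transit spreads out with the membranes. Outer-segment rhodopsin should look unchanged because it is already in discs, which take roughly ten days to renew.

Could the rods simply be dying, since that also fragments the Golgi? Brefeldin A generally kills through prolonged ER stress, over many hours to days. Two hours at room temperature in regularly refreshed, oxygenated medium is long enough for Golgi disruption but very unlikely to cause widespread death. The paired DMSO retinas also share the dissection and incubation, so explant deterioration cannot explain a difference confined to treated rods.

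The inner-segment pool does follow the Golgi, as expected for newly made rhodopsin on its way to the outer segment.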